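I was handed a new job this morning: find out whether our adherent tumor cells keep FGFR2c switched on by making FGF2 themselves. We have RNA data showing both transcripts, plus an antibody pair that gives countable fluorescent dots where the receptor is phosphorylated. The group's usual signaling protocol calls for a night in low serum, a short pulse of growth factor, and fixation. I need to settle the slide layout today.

I should run the main test in 10% serum, keep starvation as a comparison, and measure the cells' FGF2 in both. Low serum cuts background, but it can also cut ligand production. My FGF2 pulse would still work, so nothing would warn me that I had shut down the loop myself.

The support for this is just one endometrial line, and other labs see FGF loops survive starvation in other cell types. Running both arms will tell me how ours behave.

1. I will grow the cells in 10% serum for about 48 hours, to 60–70% confluence, then wash and refeed with either 10% or 0.5% for 16 hours.
2. Each arm needs four treatments for the last 30 minutes: vehicle, 10 ng/mL FGF2 with vehicle, 300 nM infigratinib, and FGF2 with infigratinib. All get 5 µg/mL heparan sulfate.
3. Extra full-serum wells get neutralizing anti-FGF2 or matched IgG overnight, from a species my probes won't recognize. I will start at 25 µg/mL and titrate, since that dose is borrowed from organoid growth work.
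4. After 30 minutes in 4% paraformaldehyde, I will run proximity ligation with FGFR2 and phospho-FGFR antibodies, including each alone as a control.
5. I will stain unstimulated wells from both arms for FGF2 and compare that with dots per nucleus.

If full-serum cells contain FGF2 and have plenty of dots that the inhibitor removes, a loop is plausible. Extra ligand may add little if the receptor is already near its ceiling. If starvation lowers both staining and dots, and the pulse brings the dots back, I will suspect an interrupted loop. If FGF2 holds steady, I can use the cleaner starved condition.

That leaves serum itself as a possible stimulus. I will check that signal survives washing and 30 minutes in low serum, then knock down FGF2 before claiming that the cells supply it.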